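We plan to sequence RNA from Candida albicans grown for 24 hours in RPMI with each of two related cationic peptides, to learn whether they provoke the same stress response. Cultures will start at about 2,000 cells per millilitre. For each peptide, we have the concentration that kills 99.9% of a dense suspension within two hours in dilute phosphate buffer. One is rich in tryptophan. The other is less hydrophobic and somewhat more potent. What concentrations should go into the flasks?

The comparison needs living cells under similar stress, so derive each dose from what separates the two assays.

Call the buffer killing concentration B. Moving into RPMI adds salt, which screens the attraction between peptide and cell. This raises the requirement by a factor S, which belongs to the individual peptide. A hydrophobic, aromatic-rich peptide may be only weakened, while its close relative loses most of its activity.

The culture also has far fewer cells, longer exposure and an easier endpoint than 99.9% killing. Together these lower the requirement by a factor A. The concentration reducing metabolism by 90% is then roughly:

IC90 = B × S / A

When S is modest, A can cancel it, leaving IC90 near B. When S is large, IC90 can be around 30 times B. Multiplying both buffer values by ten could therefore stop one culture entirely, leaving little RNA to compare.

1. Assess each peptide's salt tolerance. Composition is a clue, but retained killing in phosphate-buffered saline is better evidence, supported by helicity that rises with salt in circular dichroism.
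2. Measure each IC90 by XTT reduction over twofold dilutions from about 0.4 to 100 μM, using your medium, inoculum and duration.
3. Start at one quarter to one half of IC90, adjusting from the curve to leave enough biomass.
4. If you cannot run a pilot, try 0.25 to 0.5 times B for the likely tolerant, tryptophan-rich peptide, and 8 to 15 times B for a sensitive one. The first dose really is below the buffer killing concentration.
5. Run a dilution plate beside the flasks. Extract RNA only if treated cells grew substantially, but less than controls, and mostly kept intact membranes.

The fallback multipliers rest on very little evidence, and the fractions are not validated for transcriptomics, so keep the last check. These doses do not carry over to dense cultures, biofilms or plasma.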